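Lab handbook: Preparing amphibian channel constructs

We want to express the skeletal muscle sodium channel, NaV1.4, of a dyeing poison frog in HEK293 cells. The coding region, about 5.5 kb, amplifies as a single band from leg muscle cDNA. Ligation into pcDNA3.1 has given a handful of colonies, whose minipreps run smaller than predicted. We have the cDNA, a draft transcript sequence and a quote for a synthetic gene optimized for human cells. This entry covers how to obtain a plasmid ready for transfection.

A full-length PCR product that yields undersized plasmids suggests that the gene is rearranging in *E. coli*. Poison frog NaV1.4 can keep doing this after commercial optimization, so change the order to a gene that encodes the same protein with DNA as unlike the original as possible.

1. Sequence the cDNA PCR product directly. A reference taken from a miniprep may already have been corrupted by the bacteria.
2. Replace each codon with the synonym that differs from it at the most positions. This is the step that matters most. Ordinary optimizers aim for expression and may keep or create features that bacteria tolerate poorly. Settle ties by moving away from any version that has failed.
3. Edit out new repeats, promoter-like motifs, extreme GC content and runs of rare codons, because recoding can introduce problems of its own.
4. Calculate identity as bases matching the native gene divided by coding length. Choose the lowest practical value, since no safe threshold is known, and confirm that the translation is unchanged.
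5. Order the gene with the supplier's automatic optimization switched off, or the software may undo your design.
6. Digest and fully sequence every preparation meant for transfection. Regrow the clone and check it again, because cells carrying deletions can overtake a culture.
7. Record alongside mock-transfected cells. An intact frog construct may give only a fraction of the current of human NaV1.4, so small currents do not prove rearrangement.

If an optimized gene has already arrived, screen extra colonies at 30 °C in a strain made for unstable DNA while you prepare the redesign. This is cheap but may fail, so resynthesize if independent clones keep rearranging.

The evidence is qualitative, comes from closely related frog genes in one vector, and leaves the mechanism unsettled. Many sodium channels need no such recoding. Do not use it to study native codon usage or RNA regulation.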